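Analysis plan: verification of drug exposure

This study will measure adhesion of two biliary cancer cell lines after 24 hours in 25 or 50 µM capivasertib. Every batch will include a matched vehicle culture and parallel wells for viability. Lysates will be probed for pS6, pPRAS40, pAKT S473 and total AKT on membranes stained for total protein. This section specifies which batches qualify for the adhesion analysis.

Eligibility will rest on reduced pS6 and pPRAS40, with even loading shown by the protein stain. Total AKT will be reported but will neither qualify nor disqualify a batch. Extended ATP-competitive inhibition lowers it in some settings and leaves it unchanged in others, so a stability requirement could exclude well inhibited cultures.

For each target, fold change will equal (band/lane stain) in treated cells divided by (band/lane stain) in vehicle.

Three independent pilots per line and dose will supply the thresholds, since no general magnitude of AKT loss has been established and downstream responses need local calibration. Thresholds must admit treated pilot samples and reject pairs of vehicle samples. They will be locked before adhesion is measured.

We anticipate higher pAKT, but the pilots will determine its expected direction. If it stays flat while pS6 falls, we will examine whether a smaller AKT pool conceals increased phosphorylation.

General fading of a lane will prompt review of loading, degradation and viability. Eligibility will not be taken as proof that adhesion changes are specific to AKT.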